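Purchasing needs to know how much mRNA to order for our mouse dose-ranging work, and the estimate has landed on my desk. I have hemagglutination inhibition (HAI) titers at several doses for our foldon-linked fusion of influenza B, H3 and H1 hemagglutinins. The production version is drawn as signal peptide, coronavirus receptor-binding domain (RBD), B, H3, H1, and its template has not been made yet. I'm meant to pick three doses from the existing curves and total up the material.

Move the RBD to the C-terminus before sizing the order: that will be my advice. My curves describe a chain with B hemagglutinin directly after the signal peptide. Putting a domain ahead of it can weaken the B response and sometimes the H3 response too, despite foldons and long linkers, so those curves could lead me to underdose. The evidence is too limited to supply a correction factor. I'll budget for a pilot of B, H3, H1, RBD against the original, foldons retained, and choose doses once I have HAI for every strain.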